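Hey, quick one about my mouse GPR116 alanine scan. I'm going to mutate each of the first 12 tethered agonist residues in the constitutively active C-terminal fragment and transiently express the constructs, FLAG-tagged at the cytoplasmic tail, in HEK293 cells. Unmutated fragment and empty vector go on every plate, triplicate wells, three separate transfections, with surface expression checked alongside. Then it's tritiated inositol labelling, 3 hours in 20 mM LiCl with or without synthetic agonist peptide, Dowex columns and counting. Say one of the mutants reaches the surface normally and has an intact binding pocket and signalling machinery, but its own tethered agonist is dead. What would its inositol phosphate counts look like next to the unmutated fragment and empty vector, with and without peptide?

Let's draw the fragment with its own agonist tethered beside the pocket. That drives Gq and phospholipase C continuously, and lithium traps the resulting inositol phosphates for three hours. If we kill the tether, we lose that drive but keep a receptor that free peptide can activate.

Could the dead tether sit in the pocket and block the peptide? Its local concentration is high, but it would have to bind well while failing to activate. Alanine substitutions at key positions generally remove the hydrophobic contacts that hold it there, so we would expect the pocket to be accessible.

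Could FLAG distort the response? It is small, sits across the membrane from the peptide site, and is on the unmutated fragment too. It would have to nearly abolish coupling to hide rescue, and strong basal signalling from that control would rule this out.

So without peptide, we should see the mutant at or near empty-vector counts, far below the unmutated fragment. With enough peptide, the mutant should rise strongly, towards the unmutated level, though it needn't match it exactly. The unmutated fragment should be high in both conditions, with at most a modest further rise, and empty vector should stay low in both.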